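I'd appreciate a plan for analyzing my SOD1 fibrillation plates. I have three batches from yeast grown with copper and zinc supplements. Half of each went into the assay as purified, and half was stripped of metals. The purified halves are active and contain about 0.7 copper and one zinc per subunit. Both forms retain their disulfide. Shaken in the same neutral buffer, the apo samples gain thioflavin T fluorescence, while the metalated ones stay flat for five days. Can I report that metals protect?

Compare the two halves within each batch, because that pairing answers your question directly. Subtract buffer blanks, plot every well, and apply one fluorescence threshold throughout to define lag time. Summarize replicate wells within batches, treating the three batches as your independent replicates. Record wells that never cross the threshold as having lags longer than five days, and keep them in the analysis. Confirm fibrils in the apo endpoints by electron microscopy, as you normally would.

This sort of comparison can mislead when the metalated sample is made by adding copper back to apo-protein. That treatment can oxidize free cysteines without showing in metal or activity measurements, and may exaggerate protection. Your protein acquired its metals in yeast and was assayed as purified, so there is no reconstitution step to control for.

Go ahead and report that the metalated protein resisted aggregation under conditions where the apo form aggregated. Give the pH, disulfide state, observation period and measured occupancy, so readers can see that the copper sites were partly filled.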